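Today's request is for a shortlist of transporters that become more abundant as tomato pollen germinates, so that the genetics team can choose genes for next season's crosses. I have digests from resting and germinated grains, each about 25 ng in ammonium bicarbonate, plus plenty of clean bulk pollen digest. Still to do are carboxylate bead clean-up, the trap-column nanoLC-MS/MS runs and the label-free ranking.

A transporter can't make my shortlist if its peptides never reach the instrument. Plain clean-up at this scale loses some, probably to surfaces, and no statistics will restore them. Polyethylene glycol (PEG) added beforehand can outweigh that loss, particularly for hydrophobic peptides. SDS tempts me, but its easy removal at 250 ng is misleading: down near 10 ng, 1% could leave me a quarter of my identifications.

I'll combine PEG 200, 400, 600, 3000, 4000 and 8000 equally, at 2% total in water, and spike 0.75 µL into 14.25 µL of digest. Then come 6 µL of washed 1:1 hydrophilic/hydrophobic beads (50 µg/µL), 399 µL of acetonitrile, mixing, 5 minutes' rest and 2 minutes' magnetizing. I'll discard the liquid, wash twice (500 µL acetonitrile), elute twice (54 µL, 2% acetonitrile) and spin the pool (20,000 × g, 10 minutes). The concentrated, acidified supernatant gets 0.001% PEG 20,000.

Since 0.1% isn't firmly better than 0.01%, I'll first try both, and none, on 25 ng bulk triplicates. Plotting log2 intensity ratios to unprocessed digest against retention time will show the lowest dose that fully protects late eluters.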